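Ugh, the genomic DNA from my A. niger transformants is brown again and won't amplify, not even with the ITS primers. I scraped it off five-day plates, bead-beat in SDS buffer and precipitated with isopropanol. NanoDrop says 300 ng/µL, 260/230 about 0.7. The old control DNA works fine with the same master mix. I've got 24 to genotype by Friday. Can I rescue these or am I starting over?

You can probably rescue them. The brown is almost certainly melanin from the conidia, which inhibits polymerase and inflates NanoDrop readings. Today, try ITS on two or three samples diluted 1:10, 1:100 and 1:1,000, with BSA at 0.4 µg/µL final. Also spike your control DNA with undiluted extract, since failure there confirms inhibition.

If dilution isn't enough, use a PCR inhibitor removal column, such as Zymo OneStep, or an inhibitor-tolerant polymerase. Reprecipitating rarely helps because melanin comes down too. If the spiked control works but your samples don't, suspect too little intact DNA and re-extract.

As insurance, inoculate all 24 into 1 to 2 mL of complete medium tonight at 30°C. Harvest the white mycelium after 16 to 24 hours, before it sporulates, and your usual extraction should work.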